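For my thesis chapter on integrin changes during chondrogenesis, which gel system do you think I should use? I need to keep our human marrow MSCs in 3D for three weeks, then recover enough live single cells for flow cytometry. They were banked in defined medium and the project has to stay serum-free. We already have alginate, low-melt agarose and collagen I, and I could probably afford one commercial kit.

Use your alginate. It dissolves by calcium chelation, minimising the protease exposure that can damage integrin epitopes. Agarose releases cells poorly, while collagen I contracts and itself engages integrins.

1. Suspend cells at 5 to 10 million/mL in 1.2% alginate in saline, drip into 102 mM calcium chloride, and wash after ten minutes.

2. Feed three times weekly with high-glucose DMEM containing ITS+, pyruvate, 40 µg/mL proline, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone and 10 ng/mL TGF-β3.

3. Dissolve the beads in 55 mM sodium citrate in saline for about ten minutes.

4. By day 21, matrix will probably hold some cells together. If so, digest with 1 to 2 mg/mL collagenase for 30 to 60 minutes, after washing out the citrate and restoring calcium.

5. Wash in albumin-containing buffer, strain at 40 µm and stain with your antibodies and a viability dye.

Pilot the day 21 recovery, allowing a million cells per sample in case you lose half. Put day 0 cells through the same release, with and without collagenase, to identify sensitive epitopes, then treat every time point identically.

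In agarose, marrow MSCs expanded serum-free can die in ITS induction medium, and including 5% defined expansion medium (SPE-IV) throughout can keep them alive. Alginate and your medium may differ, so pilot with and without 5% of yours, checking live/dead staining in intact beads around day 10.

Plain alginate has no integrin ligands, so you will be studying cells engaging their own matrix. Buy RGD-alginate if survival stays poor or your question needs adhesion from the start. Otherwise, spend the kit money on antibodies.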